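An effect that fades during an experiment looks smaller the later it is measured. Consider a bead releasing growth factor into embryonic tissue that lacks heparan sulphate. Its gradient starts strong but nearly disappears as the bead empties, possibly through faster release or poorer protein stability. A late image understates how far the protein spread.

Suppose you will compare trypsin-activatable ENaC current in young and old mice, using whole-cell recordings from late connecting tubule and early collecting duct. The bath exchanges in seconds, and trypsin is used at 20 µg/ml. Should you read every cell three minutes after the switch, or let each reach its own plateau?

Waiting for a steady value assumes that the response lasts, whereas any ongoing loss eats into it.

- Placing the bead corresponds to adding trypsin.
- The early gradient corresponds to the current's peak, usually within 3–5 minutes.
- Its fading corresponds to the current's decline, probably through channel degradation.

Plateaus therefore miss activation and could blur an age difference. Beyond the analogy, this segment's current also climbs unprompted, so unequal waits add unequal drift.

Choose the fixed reading. Remove and restore 4 µM amiloride every two minutes throughout, and calculate R, the amiloride-sensitive current at +3 minutes divided by that at −1 minute. From each treated cell's R, subtract the mean R of mock-treated cells of the same age and segment.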